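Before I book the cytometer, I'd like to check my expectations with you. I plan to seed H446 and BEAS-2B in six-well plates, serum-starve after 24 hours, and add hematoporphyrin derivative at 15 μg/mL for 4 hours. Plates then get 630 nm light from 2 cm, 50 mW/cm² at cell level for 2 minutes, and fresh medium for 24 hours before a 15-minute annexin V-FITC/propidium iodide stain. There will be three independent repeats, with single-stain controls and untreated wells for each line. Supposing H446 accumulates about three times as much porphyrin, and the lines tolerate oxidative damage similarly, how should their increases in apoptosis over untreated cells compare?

The porphyrin first has to get from the medium into cells, which serum-free conditions favour. You don't mention a rinse, so some may remain outside during illumination. A few millimetres of that medium should absorb only a few percent of the 630 nm light, and singlet oxygen travels only a fraction of a micrometre, so cell-associated porphyrin should dominate the damage. Your threefold uptake difference should therefore survive as a substantial difference in photochemical dose.

The close lamp could conceivably injure cells by itself, which untreated wells wouldn't reveal. However, you deliver only 6 J/cm². Even complete absorption in 2 mm of medium would warm it by roughly 7 °C, and actual absorption is a small fraction of that. Unsensitized cells also absorb red light weakly, so neither heating nor direct damage should alter the comparison.

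The damaged cells then have to reach the right gate. Over 24 hours, many will detach, some will become annexin V/PI double-positive, and the worst hit may fragment. Discarding floaters or counting only early apoptosis could remove much of the H446 response. Pool the final medium and rinses with the gently harvested cells, and recover any floaters at the post-light medium change. Porphyrin can also emit into a long-pass PI channel, although it is usually dim beside PI-stained nuclei, and an unstained, porphyrin-loaded sample will show where to gate.

I would expect a clearly larger increase over untreated cells in H446 than in BEAS-2B, since similar tolerance leaves uptake as the main difference. It needn't be threefold, because death follows a sigmoidal dose response: the ratio can be larger if BEAS-2B stays near its threshold, or smaller if H446 approaches complete killing. Compare total annexin-positive fractions, and report the two quadrants separately too, since double-positive cells can include primary necrosis.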